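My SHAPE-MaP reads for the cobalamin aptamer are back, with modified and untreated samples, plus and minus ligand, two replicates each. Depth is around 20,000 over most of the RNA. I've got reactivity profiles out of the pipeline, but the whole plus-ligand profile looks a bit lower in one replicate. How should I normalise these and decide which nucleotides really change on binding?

A uniform drop usually means weaker modification, which scaling should fix. Subtract the untreated rates, then normalise each profile separately, excluding the top 2% and dividing by the mean of the next 8%. If binding protects many of those positions, scale to reactive nucleotides outside the binding region instead. Mask primer sites and positions with depth below about 5,000 or untreated rates above 5%.

Run deltaSHAPE on each replicate pair, keeping changes that agree in direction and exceed both replicate scatter and roughly 0.2 to 0.3 units. Check unsmoothed differences too, since smoothing can hide single nucleotides.

Finally, plot the plus-ligand replicates against each other. A tight line means scaling is enough, while poor correlation or modified rates barely above background means repeating that sample.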